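One extra G at the front of a sequencing read can betray an impostor. In material infected with the virus LCMV, people count viral RNAs of 21 to 23 nucleotides as antiviral silencing RNAs. But G-tagged fragments, probably from the ends of viral messages, stray into that window and swell the total.

Or take the enzyme SOD1, fused to green fluorescent protein in mouse cells. On a native gel, where charge and shape count as well as mass, the fusion runs almost with the cells' own SOD1 and is credited with its activity. Each measurement assumes that a window has only one occupant.

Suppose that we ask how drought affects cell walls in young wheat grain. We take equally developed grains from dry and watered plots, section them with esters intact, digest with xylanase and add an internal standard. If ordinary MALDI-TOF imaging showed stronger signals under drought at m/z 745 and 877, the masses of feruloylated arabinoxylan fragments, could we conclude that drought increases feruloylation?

We too have defined a substance by a window, and a window reports the sum of whatever falls inside. Our other occupant comes from the heavy acetylation of young wheat arabinoxylan. Acetylated fragments at 743 and 875 cast about a tenth of their intensity two daltons higher, as M+2 isotopes. Like the stray reads and the mouse enzyme, these are booked to the target, and here they can outweigh it. Drought might have changed only acetylation, and we would announce more ferulate.

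So the conclusion wouldn't follow. Nor can we filter these ions as we would reads, since separating them takes a resolving power near 70,000. We have to clear them from the sample. Digest sections from both treatments with xylanase plus a ferulate-sparing acetylxylan esterase, for three humid hours at 40 °C. Raise the esterase dose until the ladders of peaks 42 Da apart disappear, check that 745 and 877 outlast 743 and 875, and then compare feruloylated-to-nonferuloylated ratios between the plots.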